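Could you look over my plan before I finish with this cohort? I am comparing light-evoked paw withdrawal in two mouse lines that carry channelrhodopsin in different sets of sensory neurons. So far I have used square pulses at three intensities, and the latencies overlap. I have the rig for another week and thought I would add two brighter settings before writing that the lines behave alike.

Spend the week changing the light's time course. Brighter pulses still synchronize afferents, which can mask differences that slow stimulation reveals. Counterbalance your pulses with at least seven ramps per mouse, rising linearly from zero over 15 s and ending at withdrawal. Use one slope throughout, chosen so the faster line responds around 1–2 s. Calculate each mouse's median ramp latency and coefficient of variation (SD/mean), and compare both between lines, because one line may be much less consistent. Ramps may not separate yours, but pulses alone cannot establish that they behave alike.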